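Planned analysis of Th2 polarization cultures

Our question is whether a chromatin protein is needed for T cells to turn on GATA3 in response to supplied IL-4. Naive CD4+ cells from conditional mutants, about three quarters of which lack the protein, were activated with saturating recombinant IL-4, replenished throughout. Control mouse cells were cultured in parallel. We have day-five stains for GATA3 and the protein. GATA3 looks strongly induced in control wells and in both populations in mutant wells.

A hasty report might dismiss the matching populations as uninformative because most cells are deleted. That concern applies when cells depend on one another for IL-4, so that a defective majority deprives the intact minority and both fail. These cultures received saturating IL-4 from the medium, and their undeleted cells responded. We will therefore use the ordinary within-well comparison.

We will gate live single CD4+ cells and divide them by staining for the chromatin protein. For each population, we will calculate the GATA3-high frequency, averaging replicate wells to give one value per mouse. Parallel control cultures will provide the numerical check that undeleted cells polarized normally.

Deleted and undeleted populations will then be compared with a paired test, and we will report the mean difference with its confidence interval. A narrow interval around zero will support the conclusion that the protein is dispensable for GATA3 induction under these conditions.

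This question requires no marrow chimeras. The conclusion will be limited to culture, since supplied IL-4 can bypass requirements that operate in an animal.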